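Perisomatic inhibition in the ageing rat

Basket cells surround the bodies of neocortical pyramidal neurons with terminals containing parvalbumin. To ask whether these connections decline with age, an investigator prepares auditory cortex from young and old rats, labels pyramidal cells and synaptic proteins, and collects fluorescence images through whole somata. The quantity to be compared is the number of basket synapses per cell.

Define a synapse as a parvalbumin-positive, VGAT-positive bouton with GABA-A receptor α1 between it and the soma. Score the scaffold protein gephyrin afterwards, as a separate property. In mouse neocortex, roughly 20–35% of genuine somatic inhibitory synapses lack detectable gephyrin, as can about 60% of apposed boutons under confocal intrabody imaging. Requiring it therefore undercounts, favours large terminals, and could make age-related scaffold loss resemble synapse loss. Findings differ between laboratories, and rats need their own calibration, so verify a sample of gephyrin-negative contacts by serial electron microscopy.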